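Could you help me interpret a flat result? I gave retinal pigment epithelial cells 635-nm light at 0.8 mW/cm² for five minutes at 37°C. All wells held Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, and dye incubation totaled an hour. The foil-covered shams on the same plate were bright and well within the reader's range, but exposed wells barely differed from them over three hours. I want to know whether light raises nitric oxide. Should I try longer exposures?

Yes, a dose series is the right next step. A flat or negative response can come from the buffer when cells have no fuel or are given succinate, and the shams are then usually dim. Your wells already contained 8 mM pyruvate and your shams were bright, so that explanation does not apply. Keep the buffer as it is.

Your dose was 0.0008 W/cm² × 300 seconds, or 0.24 J/cm². That is less than a tenth of the roughly 3 J/cm² where the response may level off.

1. Stay at 0.8 mW/cm² and expose for 15, 30, 60 and 90 minutes, giving 0.72, 1.44, 2.88 and 4.32 J/cm².
2. Pair each dose with same-plate shams, matching temperature and total time in dye.
3. Take readings immediately and over your usual three hours.
4. Plot 100 × (exposed − sham)/sham against dose, and report the underlying fluorescence.
5. Confirm any increase using a nitric oxide scavenger and illuminated dye without cells.

Plan replicates for a modest rise, perhaps 15%. That estimate has a narrow basis, so revise it from your own curve.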